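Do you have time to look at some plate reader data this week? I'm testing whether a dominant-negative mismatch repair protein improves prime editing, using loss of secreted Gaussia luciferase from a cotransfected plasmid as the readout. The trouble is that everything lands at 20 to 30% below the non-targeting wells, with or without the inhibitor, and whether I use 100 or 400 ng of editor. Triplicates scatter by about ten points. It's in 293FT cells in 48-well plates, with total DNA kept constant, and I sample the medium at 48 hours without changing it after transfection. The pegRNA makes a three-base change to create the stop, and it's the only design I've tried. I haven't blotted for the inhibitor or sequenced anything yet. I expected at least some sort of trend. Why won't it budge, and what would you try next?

My best bet is that much of the 20 to 30% drop isn't editing, since it ignores editor dose. A nickase targeted to a reporter plasmid can lower its protein without writing an edit, and non-targeting wells miss that background. Guide preps can also differ in how well they transfect. Gaussia is stable in medium too, so everything secreted before editing masks any real change.

The inhibitor may have little to do anyway. The 293T family is already partly deficient in mismatch repair, and some three-base changes evade it.

I'd try these in order:

1. Amplify and deep sequence the reporter target from cells with and without inhibitor, and take your efficiency from that. Few stops means the drop is an artifact, while substantial, equal editing suggests saturation or little repair to inhibit.
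2. Measure the background with your pegRNA and Cas9 H840A nickase lacking reverse transcriptase, with and without inhibitor. Or use the editor with a same-spacer pegRNA that makes a silent change. If either drops equally, the stop probably isn't responsible.
3. Wash and replace the medium at 48 to 72 hours, then collect for four hours. Use 5 to 10 ng of reporter, normalize to cotransfected firefly to correct for delivery, and include 25 ng of editor to test saturation.
4. Test the inhibitor on a single-base edit at a genomic site in repair-proficient cells, such as HeLa, by sequencing. Try a few pegRNA designs and blot for the inhibitor.

With ten-point scatter, triplicates would miss a modest benefit, so I'd put most effort into the last experiment.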